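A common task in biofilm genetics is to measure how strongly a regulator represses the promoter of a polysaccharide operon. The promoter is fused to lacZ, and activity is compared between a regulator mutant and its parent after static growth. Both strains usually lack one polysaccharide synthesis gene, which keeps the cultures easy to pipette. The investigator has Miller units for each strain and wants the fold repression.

Take that figure from strains with every matrix gene intact. A shared deletion cancels only if it does not interact with the regulator mutation, and it can make a negligible effect look about twofold. Grow intact parent and mutant, carrying the same single-copy reporter, under the conditions that produce the biofilm. Disperse them thoroughly, and report mutant divided by parent with a confidence interval and the absolute difference. Run the deficient pair alongside as a separate test for interaction. Evidence for this distortion is narrow, so check each promoter by comparing the two ratios.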